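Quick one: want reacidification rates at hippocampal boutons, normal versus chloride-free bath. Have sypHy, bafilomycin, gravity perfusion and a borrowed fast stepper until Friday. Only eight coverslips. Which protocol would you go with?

I'd use rapid acid quenching with the stepper. Acid applied just after a train silences surface sypHy, so the decay of the remaining signal directly reports reacidification of newly retrieved vesicles. Expect a control time constant of roughly 4 to 5 seconds at room temperature, too fast for most gravity exchange.

Prepare normal and chloride-free salines, each at pH 7.4 with HEPES and pH 5.5 with MES. Use methanesulfonate as the main anion, with calcium gluconate and magnesium sulfate, and avoid titrating with HCl. Match osmolality and free calcium, and include 10 µM CNQX and 50 µM AP5.

Image at about 5 Hz. Give a 10 second acid pulse at rest to establish the floor, return to pH 7.4, then deliver 100 stimuli at 20 Hz. Step into acid immediately after the train and hold for 30 seconds, longer if the decay is unfinished. Average 30 or more boutons and fit an exponential, reporting any plateau above the floor as well as the time constant. Wash in chloride-free saline fully before stimulating, since vesicles trap whatever surrounds them during retrieval, but keep the wait short to limit cytosolic changes.

Without chloride, expect glutamatergic vesicles to acidify more slowly. Trapped buffer can also leave a plateau, particularly with gluconate as the main anion in 25 mM HEPES. If you see one, repeat with 5 mM HEPES in both salines before attributing it to chloride alone.

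Spend one coverslip on setup, use six for paired comparisons and keep one spare. Aim for two trials per condition, five minutes apart, with chloride-free first on half, and count coverslips as your n. Before using any cells, check with fluorescein that exchange takes well under a second.

Skip bafilomycin for the measurements, since it blocks the process you're timing. It makes a useful final control at about 1 µM, where the decay in acid should disappear.

If the signal is too small, go to 300 stimuli. If the stepper fails, bring a gravity outlet right beside the field and measure its exchange time. That can still reveal a large slowing, even if it can't resolve the control rate.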